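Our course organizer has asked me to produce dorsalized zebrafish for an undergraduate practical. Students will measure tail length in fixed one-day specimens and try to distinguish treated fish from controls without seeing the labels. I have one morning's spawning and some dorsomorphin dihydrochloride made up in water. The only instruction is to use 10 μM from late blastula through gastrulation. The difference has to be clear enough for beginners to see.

What decides this is removing the chorions before I dose. Even bare embryos are only moderately dorsalized at this concentration, and enclosed ones are said to respond much less, so simply dripping drug onto eggs could leave students with two matching sets. I will dechorionate both batches at around three hours, rest them on agarose, and add inhibitor or water at sphere stage. Only one group has described the difference, without measuring it, so I will also keep some spare siblings intact in each solution and compare tails before fixing.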